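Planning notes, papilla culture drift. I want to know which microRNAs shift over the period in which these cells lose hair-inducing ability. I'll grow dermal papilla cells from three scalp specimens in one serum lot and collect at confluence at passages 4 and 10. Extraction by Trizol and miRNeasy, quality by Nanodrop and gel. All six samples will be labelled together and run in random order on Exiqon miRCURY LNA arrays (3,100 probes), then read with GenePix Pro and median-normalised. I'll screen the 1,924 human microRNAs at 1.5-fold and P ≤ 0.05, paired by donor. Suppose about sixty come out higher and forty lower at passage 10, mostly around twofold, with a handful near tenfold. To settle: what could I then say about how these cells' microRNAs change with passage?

Let's start with what differs between the two sides besides passage. Donor, serum lot, confluence and labelling batch are matched, and run order is random. Each probe is compared with itself, so its affinity and its target's labelling efficiency should cancel. Cross-hybridisation cancels less neatly, but a steady contribution from a related sequence usually compresses a ratio. To create a tenfold change, the interfering RNA would itself have to change greatly. With LNA probes, our main residual doubt is which member of a close family moved.

Next we ask whether the median is a fair reference. Late-passage cells are often larger and may differ in total microRNA content, and normalisation would hide a uniform shift. A modest scaling error could move borderline probes across 1.5-fold, but it pushes all ratios the same way. It would not readily give us sixty up and forty down, much less the tenfold changes. We should simply describe the changes as relative abundance.

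Then there is noise. Testing 1,924 microRNAs at 0.05 could give about 96 chance hits, which looks uncomfortably like our total. But that figure ignores the fold filter, and many of those microRNAs will be unexpressed and can be dropped as background. Some dim or marginal hits will be false, whereas a well-detected signal moving nearly tenfold in all three donors is very unlikely to be noise.

So we could say that the microRNA profile shifts in both directions between passages 4 and 10, with about a hundred candidates, mostly changing around twofold and a handful much more. We would expect the large, well-detected changes to be real and to hold by RT-qPCR, though the exact folds may differ and the marginal entries remain provisional. These changes accompany the period when hair induction is lost, and whether any causes that loss is a separate experiment.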